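To identify proteins that bind in the greasy groove of the targeting factor TRC40, biochemists put negative charges into the groove and see what lets go. Certain proteins stay bound, possibly by electrostatic attraction, and can be wrongly assigned to another site.

To identify radio noise from room lighting, imaging physicists compare scans with the lamps on and off. Dark lamps can still interfere, probably because their power supplies remain energised, so the proper reference requires opening the circuit breaker.

The mechanisms differ, but each test can dismiss a real contributor because its disabled state still does something.

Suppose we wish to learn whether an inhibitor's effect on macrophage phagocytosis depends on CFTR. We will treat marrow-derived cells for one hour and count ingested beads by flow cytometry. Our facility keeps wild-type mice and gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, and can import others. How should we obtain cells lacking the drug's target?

The resident knockout has a human CFTR gene that is merely assumed to be off outside the intestine. It corresponds to the altered groove or the darkened lamp. If the drug still worked in its cells, we might wrongly declare the effect off-target.

Macrophages from this strain do express the transgene, although its channel activity there is unproven, so an unchanged drug response cannot establish independence from CFTR. Import transgene-free nulls with wild-type littermates. Before dosing, test DNase-treated macrophage RNA for both mouse and human CFTR, and check protein with an antibody that recognises both.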